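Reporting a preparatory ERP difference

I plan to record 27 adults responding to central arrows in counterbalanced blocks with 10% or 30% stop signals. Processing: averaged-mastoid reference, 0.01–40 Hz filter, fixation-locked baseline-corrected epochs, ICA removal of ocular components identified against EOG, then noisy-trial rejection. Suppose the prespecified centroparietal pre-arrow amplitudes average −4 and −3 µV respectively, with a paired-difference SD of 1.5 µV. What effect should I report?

Standard ERP processing was developed largely for brief, stimulus-evoked deflections. It assumes that the signal survives filtering, is separable from eye activity and is measured against a comparable baseline. A slow preparatory negativity needs checking against each assumption.

Filtering could flatten a slow ramp, but a 0.01 Hz high-pass corresponds to a time constant of roughly 16 seconds, far longer than a typical foreperiod. Any attenuation should be small and shared by both conditions. Ocular correction could also remove slow neural activity or leave a condition-dependent residue. However, central arrows give little reason for systematic gaze shifts, ocular components are identified against EOG, and only a small fraction of eye activity reaches centroparietal sites. A spurious 1 µV difference would require a substantial, consistently unequal residue, which nothing here suggests.

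The baseline deserves thought because stop probability is blocked. Any sustained difference already present before fixation is subtracted, and more trials follow a stop signal in the 30% blocks. Carryover would have to average about 1 µV to explain the result. With only 20 percentage points more post-stop trials, that means roughly 5 µV persisting into each affected baseline, which is unlikely with ordinary intertrial intervals. The measure is therefore reasonably read as fixation-related preparation, rather than total tonic readiness.

The straightforward effect should be reported. The 30% minus 10% difference is +1.0 µV, with a standard error of 1.5/√27, or 0.29 µV. Suitable wording is: "Baseline-corrected centroparietal pre-arrow amplitude was less negative with 30% than with 10% stop signals (−3 versus −4 µV), mean difference 1.0 µV, 95% CI 0.41 to 1.59, t(26) = 3.46, p ≈ .002, dz = 0.67." This indicates reduced preparatory negativity when stopping is more likely, with dz identified as standardised by the SD of the paired differences.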